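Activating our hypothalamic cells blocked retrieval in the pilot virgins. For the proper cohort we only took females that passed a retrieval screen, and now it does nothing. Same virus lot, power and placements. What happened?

My best bet is that the screen changed the animals you are testing.

1. Screening gave them pup experience. In virgins, even one unstimulated encounter can establish retrieval that stimulation no longer overrides. That applies to perifornical Ucn3 neurons, but needs checking for other cells.
2. It also selected strongly maternal females, removing the hesitant ones that may have driven your effect.
3. Less likely, a small pilot overstated the effect.

Randomise fresh virgins to screening or no screening, then test both with laser on, off, on alongside fluorophore controls, keeping the screen failures. Give unscreened mice no pup contact beforehand, and expect the clearest deficit in session three. Suppression only in unscreened mice implicates experience, while suppression in failures but not passers suggests selection, provided the failures retrieve enough to measure. No effect anywhere casts doubt on the pilot.

First, rescore your videos for latency and crouching, because pass or fail scoring can hide partial suppression.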